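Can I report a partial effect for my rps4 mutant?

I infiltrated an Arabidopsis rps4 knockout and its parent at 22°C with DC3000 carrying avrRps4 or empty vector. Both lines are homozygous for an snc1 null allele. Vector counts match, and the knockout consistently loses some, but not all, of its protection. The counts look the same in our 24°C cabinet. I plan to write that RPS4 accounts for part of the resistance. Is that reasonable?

Check first whether the remaining protection depends on cool conditions. Yours does not, so go ahead. The concern arises in Columbia, where SNC1 helps hide RPS4 loss at 22°C but compensation can collapse at 24°C. Labs differ on this, so it needs checking locally, which your second cabinet has done. Your plants also lack functional SNC1, and some backups survive warming. Calculate vector minus effector mean log10 counts for each line, then report parent minus knockout as RPS4's nonredundant contribution, stating the background and both temperatures.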